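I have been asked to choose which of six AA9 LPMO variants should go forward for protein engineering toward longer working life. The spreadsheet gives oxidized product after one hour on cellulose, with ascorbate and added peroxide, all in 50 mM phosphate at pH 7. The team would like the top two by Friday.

I could simply sort the yields, but I might be ranking phosphate tolerance. That buffer can shorten an LPMO's life and slow its copper reduction roughly tenfold while sparing initial rate. Sensitivity is poorly mapped, so every variant needs checking. I'll collect full time courses in phosphate and matched MOPS, extracting early slope and total turnover separately. Stalled reactions with leftover peroxide get fresh enzyme to confirm inactivation. I'll compare reduction by anaerobic stopped-flow, remembering that it only restricts yield when re-reduction cannot keep up. Then I'll rank lifetimes within each buffer.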